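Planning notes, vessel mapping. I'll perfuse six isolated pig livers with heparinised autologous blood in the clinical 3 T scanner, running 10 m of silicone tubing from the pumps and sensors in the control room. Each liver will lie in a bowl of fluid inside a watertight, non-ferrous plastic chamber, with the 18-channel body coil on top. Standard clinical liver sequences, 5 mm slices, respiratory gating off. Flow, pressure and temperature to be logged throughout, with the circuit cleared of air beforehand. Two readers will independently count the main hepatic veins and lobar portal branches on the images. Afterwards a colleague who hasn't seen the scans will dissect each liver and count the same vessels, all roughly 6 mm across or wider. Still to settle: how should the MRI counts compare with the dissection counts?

For a vessel to reach your tally, it must first be filled with blood. Clots or air could block a branch, and hepatic veins can flatten at low outflow pressure. However, you have heparin, a de-aired circuit, fluid supporting the organ and logged flow and pressure. A 6 mm vessel would have to collapse almost completely along its length to disappear, which is unlikely during steady perfusion. The long tubing will lose some heat and pressure, but that should affect contrast and calibre only modestly.

The signal must then get from the liver to the coil, through the chamber. Non-conducting plastic is essentially transparent at these radio frequencies, so the main cost is the extra distance. The bath may also produce shading at 3 T, and air boundaries cause local distortion. These effects would have to erase the contrast between large vessels and parenchyma, whereas this coil routinely images them through several centimetres of body wall. You also have no breathing motion.

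Next, the signal is divided into 5 mm slices. Partial volume averaging will blur edges and lose small tributaries, but your targets are at least a slice wide and can be followed for centimetres. The last place to lose or gain one is in the counting itself, since two veins joining near the cava could be called one trunk by a reader and two by the dissector. Agree beforehand on a rule for common trunks, using pig lobar anatomy.

I would expect the MRI counts to match dissection exactly or very nearly in all six livers, for both main hepatic veins and lobar portal branches, with close agreement between readers. An occasional difference of one would most likely reflect how a junction was classified, and there is no reason to expect the chamber to cause a systematic undercount.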